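A high dengue prevalence, estimated from blood counts at a new clinic, need not mean more dengue. Some methods assume that cases and non-cases look just as they did elsewhere, and probably convert other local differences into extra cases.

Likewise, a voltage dye seems too sensitive when its calibration assumes excessive sodium and chloride permeabilities. The calculated voltage range shrinks, and the fitted slope steepens to compensate. The dye's estimate inherits an assumption's error, and the dengue estimate probably does too.

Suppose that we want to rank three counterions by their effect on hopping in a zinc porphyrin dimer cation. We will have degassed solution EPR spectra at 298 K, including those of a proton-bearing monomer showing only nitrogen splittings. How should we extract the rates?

Borrowing the monomer's apparent width would resemble borrowing permeabilities or patient profiles, with our rate absorbing the error. That width contains proton couplings that hopping averages, so rates would probably read high, perhaps unequally enough to confuse the ranking.

Even a good fit with halved nitrogen couplings and unchanged widths proves neither that protons are negligible nor that exchange is in the fast limit. Nitrogen-only simulations may still fail.

1. Measure proton couplings by frozen-solution ENDOR of monomer and dimer.
2. Exchange the largest isotropic couplings alongside nitrogen.
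3. Refit the monomer's residual width for each counterion, with these protons included and exchange negligible.
4. Fix those widths and fit each rate.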